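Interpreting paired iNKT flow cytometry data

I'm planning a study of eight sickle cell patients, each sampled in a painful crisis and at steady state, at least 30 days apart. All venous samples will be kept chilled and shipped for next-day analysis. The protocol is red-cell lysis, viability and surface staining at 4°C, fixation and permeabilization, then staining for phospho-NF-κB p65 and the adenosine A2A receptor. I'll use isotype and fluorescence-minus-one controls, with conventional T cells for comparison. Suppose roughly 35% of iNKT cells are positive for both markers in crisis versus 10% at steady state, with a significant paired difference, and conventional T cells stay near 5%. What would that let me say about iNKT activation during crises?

Let's start with the night in transit, because the cells are fixed only the next day and phosphorylation can change. Chilling slows signalling, and both visits get the same handling, so a general loss or gain of signal would not readily produce a paired difference. We would need crisis blood to activate iNKT cells selectively in the cold tube, while sparing conventional T cells. It would also have to raise A2A receptor protein, whose synthesis is minimal at that temperature. Handling may shift the exact percentages, but it is unlikely to manufacture a rise from 10% to 35%.

Next, iNKT cells are rare, so a few sticky or misgated events could count heavily. Here we would need them to make up roughly a quarter of the gate, specifically during crises. Viability staining, the gating controls and the flat conventional T-cell signal all weigh against that. With even 200 iNKT events, counting error is only about three percentage points.

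We could therefore say that painful crises are associated with increased activation of circulating iNKT cells, with about 3.5 times the proportion positive for both phospho-p65 and A2A receptor, and no comparable change in conventional T cells. We should describe the percentages as measured after overnight chilled shipment. The co-expression fits NF-κB-driven induction of the receptor as a feedback brake, although it does not prove that mechanism or tell us whether iNKT activation causes the crisis or follows it.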